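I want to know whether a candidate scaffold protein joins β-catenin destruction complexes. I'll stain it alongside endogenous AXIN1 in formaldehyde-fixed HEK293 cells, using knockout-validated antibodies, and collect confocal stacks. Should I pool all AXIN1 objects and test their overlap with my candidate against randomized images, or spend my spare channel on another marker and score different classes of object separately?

Best answer: You are treating a shared location as evidence of partnership, in cells that still make the viral proteins that transformed them. A resident foreign protein can herd host proteins together, and the resulting overlap beats any randomization test because it is real.

In HEK293, adenoviral E1B-55k can collect endogenous AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, typically one per cell and 1–4 µm across. If your candidate lands there too, pooled scoring could declare it a complex member on that basis alone.

So take your second option, and make the marker E1B-55k. Labs differ in how visible these bodies are, and sitting beside the nucleus doesn't prove that one is artificial, so you need the stain to check your own cells. Segment it in three dimensions and fill enclosed holes, since it forms a shell around the other proteins. Report overlap separately for objects touching that mask and for the remaining foci. Then see whether the association survives E1B-55k depletion with two independent siRNAs, and whether it appears in an unrelated line without the viral protein.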